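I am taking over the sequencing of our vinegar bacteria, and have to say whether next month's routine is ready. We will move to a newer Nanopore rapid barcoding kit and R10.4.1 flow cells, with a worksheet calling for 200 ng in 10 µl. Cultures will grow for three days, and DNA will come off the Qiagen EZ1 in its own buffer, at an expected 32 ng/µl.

The worksheet fixes the amount of target but lets the amount of carrier liquid float. When something in that liquid interferes, weak samples suffer most, since they require the largest volumes. I remember that sodium in plasma extracts can almost erase mass spectrometry signals, probably by suppressing ionisation, though the molecules are still there.

For us, the vulnerable step would be tagging by the transposase, with over 6 µl of elution buffer present. If yields fell, I would probably condemn the new kit.

The older SQK-RBK004 preparation is reportedly inhibited by more than 2 µl of EZ1 eluate, with sodium azide as a possible reason. There it is safer to cap the volume and miss the 400 ng target, because around 125 ng can still give a closed chromosome. I can't assume that either number transfers to new chemistry, so the routine needs a pilot. I'll barcode 2, 4 and 6.25 µl of one extract, each made up to 10 µl with water, beside 200 ng bead-cleaned into water. If yield per nanogram falls as eluate rises, and the cleaned control does well, I'll cap the volume, cleaning up only when coverage would otherwise be inadequate.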